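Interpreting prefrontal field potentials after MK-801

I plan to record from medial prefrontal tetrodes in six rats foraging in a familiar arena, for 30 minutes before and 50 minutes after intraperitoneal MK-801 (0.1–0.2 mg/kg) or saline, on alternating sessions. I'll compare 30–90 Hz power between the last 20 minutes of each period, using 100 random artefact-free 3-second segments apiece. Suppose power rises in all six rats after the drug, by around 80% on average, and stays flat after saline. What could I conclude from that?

Power at 30–90 Hz reflects voltage fluctuations between the tetrode and its reference. These arise mainly from summed synaptic currents, with possible contributions from distant tissue and muscle. The useful question is whether anything else would produce an 80% rise if MK-801 left gamma-generating activity unchanged.

Movement is one candidate, since MK-801 can increase running and gamma varies with speed. However, these rats are already foraging at baseline, so the comparison is between moving animals and somewhat faster ones. Speed would have to nearly double prefrontal power over that increment, whereas a rough expectation is a change of a few to a few tens of percent. NMDA antagonists also raise cortical gamma in the absence of hyperactivity. Running may contribute, but it is unlikely to explain the result. If it did, fast baseline segments would already show drug-like power, and the difference would vanish at matched speeds.

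Muscle activity or signal at the reference could also add power. Rejecting artefacts removes the large chewing and movement bursts, and the remainder would have to approach the entire baseline gamma power to explain the rise. That is unlikely with intracranial electrodes and a quiet reference. Muscle contamination would appear as a broad elevation extending well above 90 Hz, nearly identical across channels, which the existing spectra can reveal. Meanwhile, the flat saline sessions argue against injection stress or elapsed time.

The supported conclusion is that systemic MK-801 at these doses substantially increases gamma-band power recorded in medial prefrontal cortex 30–50 minutes after injection. A speed-matched comparison would refine the size of the effect, and most of it should remain. The result does not by itself locate the drug's action in prefrontal cortex or demonstrate tighter synchrony between neurons.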